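## Full islands form domes

Human pluripotent stem cells on circular micropatterns rarely form a central protrusion if the islands are full when caudal neural induction begins. Waiting for complete, even discs gives domes instead, so induce while bare matrix remains. With the procedure below, expect more than nine in ten colonies to form protrusions, counting bell and ring shapes together. Below confluence, more cells tend to give longer protrusions.

Dense colonies that fail to protrude usually still show a SOX2-positive center and T-positive edge. Correct staining therefore cannot confirm the right density or shape.

Protrusion likely depends on a suitable combination of edge traction and central tension, which crowding may disrupt. Inducing before confluence favors protrusion whatever the cause.

## Procedure

1. Seed cell aggregates on 350-µm Matrigel islands, at about 250,000 cells per well of a 12-well plate.
2. Feed with mTeSR1 the next morning and induce that afternoon, before the islands fill. Half coverage or more is workable, though not an established minimum or optimum.
3. To induce, replace mTeSR1 with neural induction medium (DMEM/F12, 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement). Include 10 µM SB431542 and 3 µM CHIR99021 for three days, changing the medium daily.
4. On day three, score shape in confocal side views, separately from markers. A protrusion rises locally above a flat base, whereas a dome spans the colony.
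5. For spinal cord organoids, detach protruding colonies gently without enzymes. Culture them individually in low-attachment wells for six days, in neural induction medium with 20 ng/mL bFGF.

If you get domes, check coverage at induction. If the islands were full, first try seeding fewer cells or inducing earlier.

## How far this holds

The density effect holds for aggregate-seeded H9 cells on 350-µm islands under this regimen. With another line, island size or seeding method, subconfluent induction remains the best bet, but check it by seeding one suspension to reach roughly 50%, 70%, 90% and full coverage and inducing all together. First try the highest coverage that reliably gives protrusions.

Diameter also matters. Radial patterning appears across 150–700 µm, but central protrusions form at 200–350 µm. Islands of 500–700 µm give wide doughnuts and organoids with a larger ventral share. Confluent colonies remain the normal starting point for flat BMP4 patterning assays.

For central protrusions, default to 350-µm islands, induce when they are at least half covered but not yet full, and judge shape directly.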